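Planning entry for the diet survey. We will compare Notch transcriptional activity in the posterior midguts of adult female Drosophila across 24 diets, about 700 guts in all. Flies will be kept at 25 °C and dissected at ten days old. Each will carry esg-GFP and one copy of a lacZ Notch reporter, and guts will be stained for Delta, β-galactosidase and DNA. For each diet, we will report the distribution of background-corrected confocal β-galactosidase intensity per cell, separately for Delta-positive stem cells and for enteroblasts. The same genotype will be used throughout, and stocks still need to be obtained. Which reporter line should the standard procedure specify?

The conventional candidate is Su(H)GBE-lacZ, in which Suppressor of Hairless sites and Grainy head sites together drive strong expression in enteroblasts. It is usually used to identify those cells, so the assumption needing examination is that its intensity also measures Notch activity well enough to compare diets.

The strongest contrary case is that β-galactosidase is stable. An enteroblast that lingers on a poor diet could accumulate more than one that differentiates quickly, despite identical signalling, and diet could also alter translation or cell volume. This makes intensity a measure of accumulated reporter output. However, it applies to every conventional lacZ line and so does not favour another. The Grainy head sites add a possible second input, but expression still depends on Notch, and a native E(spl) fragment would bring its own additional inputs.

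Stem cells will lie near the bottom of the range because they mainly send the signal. In a stem cell, only a little cleaved Notch reaches the nucleus. If that is too little to switch on the construct, no β-galactosidase accumulates, and the microscope records only background. Subtraction or higher gain cannot restore a signal that was never made. Because stem cell distributions are required for every diet, the deciding issue is whether the reporter responds at that low level.

Enhancer design alone does not settle this, and the answer had to be found by staining guts. Su(H)GBE-lacZ ordinarily misses baseline stem cell activity, whereas E(spl)mβ-lacZ labels those cells faintly and enteroblasts strongly. Whatever other inputs the native sequence has, its stem cell expression is lost on Notch depletion. The comparison is only qualitative, so intensities should be read as relative accumulated output.

Specify E(spl)mβ-lacZ for all 24 diets, as the conventional line risks giving only noise in stem cells. Before scaling up, verify that Delta-positive cells exceed a reporter-free control and fall towards it after adult-restricted Notch RNAi.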